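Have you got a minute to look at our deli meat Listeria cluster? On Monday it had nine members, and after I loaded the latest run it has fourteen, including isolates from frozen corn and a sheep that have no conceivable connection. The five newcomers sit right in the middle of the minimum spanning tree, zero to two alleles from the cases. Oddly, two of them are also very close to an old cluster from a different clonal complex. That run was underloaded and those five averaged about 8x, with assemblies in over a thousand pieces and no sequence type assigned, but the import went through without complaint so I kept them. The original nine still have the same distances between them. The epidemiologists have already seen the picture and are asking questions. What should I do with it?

Pull those five out and rebuild the tree, because they failed sequencing and the matches are almost certainly false. At 8x many loci go uncalled, and software that ignores missing loci makes such isolates look close to everything, even different clonal complexes. Their percentage of loci called should confirm it.

Tell the epidemiologists today that the original nine stand, and that the five, including the corn and sheep, are untyped and shouldn't prompt any action. Send a dated replacement figure.

Resequence the five to at least 40x before ruling them in or out, and check everything else from that run. Then add an import gate requiring adequate depth and at least 95% of loci called, since your software evidently accepts poor data silently.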